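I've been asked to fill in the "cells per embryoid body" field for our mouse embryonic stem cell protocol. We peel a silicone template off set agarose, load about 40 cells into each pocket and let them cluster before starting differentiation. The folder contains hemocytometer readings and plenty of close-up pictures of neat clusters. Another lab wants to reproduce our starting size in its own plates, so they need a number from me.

Count the cells left outside each cluster and subtract them from the number delivered before quoting a size. That has to be my approach, because peeling off a template can scar the agarose, and cells can wedge in those scars without any adhesion. Neat clusters tell me nothing about what stayed above them. If ours really begin with 25 cells, the other lab could make much bigger ones by following my "40."

I need about ten counted test drops from a stirred tube, followed by top-to-bottom image stacks of several pockets from every casting at one defined time. I'll dye the cells in spare pockets. After subtracting, I'll divide by delivery for the collected fraction and compare with nuclei in a few clusters fixed before much division.

Could I just coat the template or wait longer? Neither is dependable, as most lodged cells can sit there for days. Losses might approach half, though there is little evidence to say what our template does.

The protocol will show loading and measured size separately, with standard deviation, pocket count and time. Meanwhile, 40 is only a ceiling.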